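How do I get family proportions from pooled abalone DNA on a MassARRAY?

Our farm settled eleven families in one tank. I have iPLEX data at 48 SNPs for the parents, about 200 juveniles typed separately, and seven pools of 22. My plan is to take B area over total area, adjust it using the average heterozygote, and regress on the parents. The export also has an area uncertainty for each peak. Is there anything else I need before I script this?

I would make two changes.

First, put those uncertainties into the calculation. For every sample, use x = area_A − uncertainty_A and y = area_B − uncertainty_B. Missing alleles frequently get a bit of area, so raw homozygotes trail toward the heterozygotes. Subtracting can clear much of that trail, and heterozygotes barely budge. Treat x + y below roughly 3 as missing, set other negatives to zero, and compute p = atan2(y, x)/(π/2) in radians, although the angle isn't proven better than your ratio.

Second, replace the heterozygote adjustment with linear interpolation through all three genotype means. Suppose AA, AB and BB individuals average 0.06, 0.50 and 0.80 at a SNP. Those represent frequencies of 0, 0.5 and 1, so a pool at 0.74 has frequency 0.90. Your adjustment would see balanced heterozygotes and change nothing. Clamp anything beyond the homozygote means.

Subtraction is only lightly tested, so inspect clusters before and after, and check a pool against its typed members, especially for rare alleles. Expect only rough family proportions from 48 SNPs.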